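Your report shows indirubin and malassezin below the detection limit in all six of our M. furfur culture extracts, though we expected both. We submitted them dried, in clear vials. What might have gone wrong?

With both missing from all six, I'd first suspect a shared culture or extraction problem. Production needs tryptophan, typically about 3 g per litre as sole nitrogen source for two weeks, and the agar must be extracted along with the cells, using ethyl acetate. Pale cultures would point to poor induction. If yours were on plain Tween 80 agar, which can leave capable strains pale at low tryptophan, also try modified Dixon with tryptophan replacing the peptone.

Losses afterwards come next. Light, air and heat can degrade indoles, so clear vials may have contributed, and dried indirubin redissolves poorly in aqueous solvent. We should check our reconstitution by rinsing any retained vials with DMSO, and spike an extract to test for signal suppression.

For the repeat, include a known producer and a blank plate spiked with both standards before extraction. Good spike recovery would implicate the cultures. Dry under nitrogen below 35 °C and send cold in amber vials.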